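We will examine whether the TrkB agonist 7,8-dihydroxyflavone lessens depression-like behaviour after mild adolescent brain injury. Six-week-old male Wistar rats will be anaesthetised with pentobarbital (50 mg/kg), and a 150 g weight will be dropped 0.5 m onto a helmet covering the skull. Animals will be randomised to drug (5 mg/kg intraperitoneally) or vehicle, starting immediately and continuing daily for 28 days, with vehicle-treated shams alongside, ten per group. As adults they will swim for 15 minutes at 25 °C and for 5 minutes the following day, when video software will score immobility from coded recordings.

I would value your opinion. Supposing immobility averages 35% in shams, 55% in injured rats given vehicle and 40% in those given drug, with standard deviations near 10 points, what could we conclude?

Over a 300-second test, the means correspond to 105 seconds of immobility in shams, 165 after injury and 120 with treatment. Each difference has a standard error of about 4.5 percentage points. The 20-point injury effect and 15-point drug effect are therefore both convincing, with a rough 95% interval of 6 to 24 points for the latter.

The main alternative is a change in general motor activity. To explain the drug effect, it would have to add 45 seconds of movement, a third more than in injured controls. Motor deficits after a mild, helmeted impact generally resolve within days to a couple of weeks, whereas testing comes at least four weeks later, long after the pentobarbital has cleared. The drug is not a recognised psychostimulant at this dose and is cleared over hours, so daily injections should not accumulate. A motor effect of the required size is thus unlikely. Swimming a day or more after the last dose and recording open-field distance would make that reading firmer.

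The results would support the conclusion that adolescent injury increases adult forced-swim immobility and that 7,8-dihydroxyflavone, begun immediately, lessens this depression-like behaviour, removing an estimated three quarters of the excess. The remaining five-point gap from shams is too imprecise to establish either full recovery or a residual deficit. Whether the benefit is specific to injury or requires TrkB would need drug-treated shams and receptor blockade, respectively.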